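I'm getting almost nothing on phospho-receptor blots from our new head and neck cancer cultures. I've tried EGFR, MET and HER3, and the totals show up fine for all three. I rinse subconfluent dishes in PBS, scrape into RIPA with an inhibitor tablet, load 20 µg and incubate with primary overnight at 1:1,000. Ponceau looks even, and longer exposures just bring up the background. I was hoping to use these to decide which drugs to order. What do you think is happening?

My first suspicion is that you're losing the phosphates during lysis. Three missing phospho-signals with good totals suggests a shared cause, and many inhibitor tablets cover only proteases. Check the label, then add a phosphatase inhibitor cocktail, or 1 mM activated sodium orthovanadate plus 10 mM sodium fluoride. Vanadate is the important one for phosphotyrosine. Rinse quickly with ice-cold PBS, lyse on ice and make fresh lysates, since the old ones can't be rescued.

The next possibility is that the receptors simply aren't very active. Basal phosphorylation can be low without ligand, especially for MET, whose HGF usually comes from fibroblasts. The third is detection. If you're using milk, switch to 5% BSA in TBST for the phospho-antibodies, and probe fresh membranes rather than stripped ones.

One experiment should separate these. Serum-starve dishes overnight, then leave them untreated or give them 50 ng/mL EGF, HGF or neuregulin-1 for 5 to 10 minutes. Lyse duplicates in your old buffer and the supplemented one, and include a pair in normal growth medium. Run a known positive alongside, such as EGF-treated A431 lysate for phospho-EGFR.

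If bands appear only with the new buffer, it was the lysis. If they appear only with ligand, the receptors work but basal activity is low. If even the positive control is blank, look at the antibody and detection reagents. For signals that remain faint, lyse directly in hot SDS sample buffer, or immunoprecipitate the receptor from about 500 µg of lysate and blot for phosphotyrosine.

I wouldn't rule out any drugs from these blots. Even a strong band doesn't prove dependence, and head and neck cells can respond to EGFR inhibition with modest basal phospho-EGFR. Small amounts of erlotinib, afatinib and capmatinib would cover EGFR, the wider HER family and MET. A three to five day dose response from about 1 nM to 3 µM will guide you better. If your medium contains EGF, test with and without it, since it can shift sensitivity.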